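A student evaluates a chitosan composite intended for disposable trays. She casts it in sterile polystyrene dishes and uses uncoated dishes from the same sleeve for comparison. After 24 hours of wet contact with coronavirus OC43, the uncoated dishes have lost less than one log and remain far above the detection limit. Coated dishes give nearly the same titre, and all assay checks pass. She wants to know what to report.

Each final titre reflects natural decay plus whatever the surface inactivates or retains.

1. When can a near-zero reduction conceal an active coating?

It can when the reference itself removes several logs, as wet steel filter may. That calls for a time-matched plastic control and a drying retest.

2. Does that apply here?

No. Her reference is already inert plastic, and the virus survived well on it.

3. What should she report?

She should give the usual uncoated-minus-coated difference in mean log₁₀ titre and conclude that the coating showed little activity under these conditions.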